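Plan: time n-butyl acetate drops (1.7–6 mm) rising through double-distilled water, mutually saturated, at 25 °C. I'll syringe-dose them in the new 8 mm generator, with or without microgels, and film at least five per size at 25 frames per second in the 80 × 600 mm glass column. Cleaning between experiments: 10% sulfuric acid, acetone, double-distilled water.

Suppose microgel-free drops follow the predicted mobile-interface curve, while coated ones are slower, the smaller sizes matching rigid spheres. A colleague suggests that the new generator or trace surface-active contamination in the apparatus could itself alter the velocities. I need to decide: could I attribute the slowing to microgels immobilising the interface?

Trace contamination could in principle mimic the coating, since a monolayer on a 2 mm drop needs only roughly 10 ng. However, the microgel-free drops share the generator, liquids and cleaning, and they follow the mobile-interface curve. Small drops are especially sensitive to contamination, so this control shows that the apparatus contributes too little to matter.

The generator is narrow for a 6 mm drop, but its influence should fade within roughly a second, against a rise lasting 5–12 seconds. In the column, the drop-to-column diameter ratio is at most 0.075, giving wall effects of a few percent at most in both series. A rigid 2 mm drop should rise at roughly 55–60 mm/s, with a mobile one some tens of percent faster, a gap easily resolved over a hundred or more frames.

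The control does not cover free surfactant arriving with the microgels. That is unlikely to dominate in a properly purified stock, and a run with its supernatant would check it.

The slowing can therefore be attributed to the microgel layer, with the rigid-sphere match showing effective immobilisation of the smaller drops. For the larger drops, deformation and altered interfacial tension may also contribute, so slowing alone does not establish complete immobilisation there.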